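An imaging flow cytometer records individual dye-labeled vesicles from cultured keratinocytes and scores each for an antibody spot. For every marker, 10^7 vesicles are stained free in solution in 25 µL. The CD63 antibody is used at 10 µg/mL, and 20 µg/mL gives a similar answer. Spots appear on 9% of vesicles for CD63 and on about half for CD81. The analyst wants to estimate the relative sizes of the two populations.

Taking these percentages literally could undercount CD63 about fourfold. Ignoring background, the measured fraction equals the fraction carrying the marker times the probability of detectable labeling. Imaging cannot recover unlabeled vesicles. That probability can fall in small reactions for CD63 alone, and doubling antibody may not raise it, so a plateau does not show that it equals one.

Therefore vary the other inputs for each marker. Compare 25 with 100 µL and 10^7 with 2.5 × 10^6 vesicles, using dose-matched isotypes. Accept a condition only when more volume, fewer vesicles and more antibody all leave the percentage unchanged.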